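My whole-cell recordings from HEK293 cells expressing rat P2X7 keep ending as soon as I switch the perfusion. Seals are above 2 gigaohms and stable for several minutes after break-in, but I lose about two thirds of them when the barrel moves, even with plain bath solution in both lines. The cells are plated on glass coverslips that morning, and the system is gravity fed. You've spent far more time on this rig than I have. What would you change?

I'd first stop the barrel movement from jolting the cell, since losses with plain bath solution point to a mechanical cause. Watch a pipette tip while switching with the flow off. If it shakes, mount the stepper separately, slacken the tubing, and slow and shorten the step.

If it stays still, suspect a flow surge. Lower and level the reservoirs, match the lines at roughly 0.1 to 0.2 mL/min, clear bubbles, and back the barrel off to 200 to 300 µm. Keep both lines running.

If the cell itself slides, attachment is weak, so plate on poly-L-lysine the day before. Failing that, lift the cell into the stream after break-in, or use a fixed outlet with valves. Aim for ten uneventful blank switches before trying ATP.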